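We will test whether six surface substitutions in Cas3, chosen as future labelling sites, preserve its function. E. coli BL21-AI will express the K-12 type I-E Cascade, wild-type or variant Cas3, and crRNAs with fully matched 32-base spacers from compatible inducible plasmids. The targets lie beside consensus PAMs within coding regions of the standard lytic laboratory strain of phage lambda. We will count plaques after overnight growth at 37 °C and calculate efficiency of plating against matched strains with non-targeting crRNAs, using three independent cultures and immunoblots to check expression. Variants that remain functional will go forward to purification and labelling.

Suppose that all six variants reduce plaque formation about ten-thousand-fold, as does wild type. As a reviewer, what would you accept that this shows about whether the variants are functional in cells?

A ten-thousand-fold drop against matched non-targeting strains is strong evidence of crRNA-directed defence. The burden of expressing the proteins cannot explain it, since the controls carry that too, and a lytic phage removes lysogenic immunity as an explanation. BL21-AI also has no Cas3 of its own to cover for a dead variant.

Cascade can bind DNA without Cas3, so I considered whether binding alone might stop the phage. That would be a serious concern at an essential promoter. Within coding regions Cascade can impede transcription, but I would not expect that to give protection on this scale. The variants are very probably doing the work.

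What the match to wild type means depends on how much Cas3 activity a cell needs. Once there is enough to destroy the incoming genome before it replicates, extra activity prevents no further plaques. Induced plasmid expression, fully matched spacers and consensus PAMs all make it likely that these cells are well past that point. The remaining plaques may then be largely phage with PAM or seed mutations, whose frequency is a property of the stock. A variant with a fraction of normal activity could therefore give the same efficiency of plating as wild type. Three cultures would reproduce that agreement, and similar immunoblot bands would not show whether the protein was in excess.

This would matter if the authors claimed unchanged nuclease rates, processivity or performance at native abundance. Their stated purpose, however, is to choose variants worth purifying, and for that a test that rejects inactive proteins is appropriate. Ranking the variants at lower expression would be unlikely to change the choice, and it could not reveal what attaching a label will do.

I would accept, with good confidence, that all six variants are functional in cells, in the sense that they support interference against lambda under the expression conditions tested. The text should say this without describing their activity as equal to wild type, and all six should go forward to purification and labelling.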